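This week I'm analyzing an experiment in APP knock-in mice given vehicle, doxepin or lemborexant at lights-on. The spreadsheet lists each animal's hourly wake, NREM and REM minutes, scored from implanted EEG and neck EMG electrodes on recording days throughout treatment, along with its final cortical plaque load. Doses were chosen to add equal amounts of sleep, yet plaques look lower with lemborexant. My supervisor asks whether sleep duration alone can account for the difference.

A sleep match involving doxepin makes me check how sleep was measured. When it is inferred from stillness and breathing, as in piezo cages, sedated wakefulness can be counted as sleep, and one drug's gain can be inflated more than the other's. These minutes come from EEG and EMG in the treated animals, so quiet wakefulness is already scored as wake. I can use the totals as they stand and do the ordinary comparison.

First, I'll sum NREM and REM to get total sleep, and average each mouse's recording days. I'll keep total and NREM sleep for the whole day and for the light and dark phases. The mouse is my unit of analysis.

Second, I'll subtract the vehicle mean from each drug mean to see how much sleep each adds. Before testing the drugs against each other, I'll write down what gap would be substantial relative to that gain.

Third, I'll estimate lemborexant minus doxepin for total and NREM sleep, with confidence intervals. If the intervals lie within my margin, the durations match. A wide interval that happens to include zero would leave the question open.

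Fourth, I'll compare plaque load directly between the drug groups, again with a confidence interval, and show each against vehicle. So far the plaques only look different, and I need an estimate.

Finally, I'll put the two comparisons together. If sleep matches and plaques differ, I'll tell my supervisor that duration alone is insufficient to explain the difference. Sleep depth or architecture could still contribute, so that result would not establish a sleep-independent action. If sleep differs, or its estimate is too imprecise, I'll say that duration remains a possible explanation.

Everything this analysis needs is in the spreadsheet, so I'll start on the per-mouse totals now.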